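A fit cannot correct a value that you have locked, so it alters the others. Biochemists, for example, estimate a flavin radical's concentration from its light absorption, using a spectrum recorded without its binding partner. If the partner weakens that absorption, the calculation reports too little radical.

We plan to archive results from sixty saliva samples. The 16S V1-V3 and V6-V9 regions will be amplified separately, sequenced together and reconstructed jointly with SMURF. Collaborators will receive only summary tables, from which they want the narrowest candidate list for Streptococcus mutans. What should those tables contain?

This plan also locks a conversion between amount and signal, leaving the estimates to absorb its error.

| Part | Radical assay | Sequencing |
|---|---|---|
| Locked | Spectrum | Equal yield across regions |
| Disturbance | Partner binding | PCR bias |
| Compensation | Less radical | Extra references explaining one region's surplus |

Read errors recruit further references, so exporting only the joint result could discard the sharpest answer.

Since joint reconstruction fits counts, adding a region need not shrink a list. Despite an average gain, perhaps 40% of species do better with one region, though evidence for that figure is thin. The tables should therefore cover three whole-community runs with common settings: V1-V3, V6-V9 and joint.

For each, include every S. mutans group, divide its frequency equally among members, and normalise within the species to obtain p. List the candidates and their ambiguity, exp(−Σ p ln p). Mark the least ambiguous list as provisional, pending comparison with both regions' reads.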